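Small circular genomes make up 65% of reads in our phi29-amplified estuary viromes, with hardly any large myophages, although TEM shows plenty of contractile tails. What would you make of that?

Most likely it's phi29 bias. The polymerase amplifies small circular ssDNA genomes, such as microviruses and CRESS viruses, very efficiently by rolling circle replication, so a modest starting fraction can dominate the reads. They are probably real residents, but 65% is not their abundance, and there is no reliable computational correction. Phi29 also amplifies glucosylated, hydroxymethylated DNA like T4's very poorly, so any myophages with similar bases could almost vanish, though tail shape won't tell you whether yours have them.

You may also be losing myophages before amplification. Large particles can be retained by 0.22 µm filters, especially when clogged with estuarine sediment, or pelleted during clarification. This matters most if the TEM sample was taken before those steps. Another possibility is that their reads are present but too sparse to assemble or too divergent to classify. Search the reads and short contigs at the protein level for terminase, major capsid and tail sheath genes.

The quickest bench test is qPCR on retained extract and amplified product for two dominant circles and a myophage marker, ideally from your own contigs (g23 covers only T4-like phages). A large shift in their ratio confirms amplification bias. If myophages are already scarce in the extract, compare TEM before and after filtration, try 0.45 µm with a 16S check for bacterial carryover, and include proteinase K and SDS in the lysis. Check a sequenced blank too, since reagents can contribute small circular genomes.

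For the next run, I'd skip phi29. About 1 to 10 ng of DNA in a library that captures both ssDNA and dsDNA, such as xGen ssDNA & Low-Input, with minimal PCR gives a much fairer picture and recovers T4-like modified DNA fairly well. A standard low-input dsDNA library is an option if you only care about tailed phages, but avoid tagmentation, which can undercount such DNA. If yield is limiting, concentrate more water by iron chloride flocculation or tangential flow filtration. Spiking known amounts of an ssDNA phage and a large tailed phage into the raw water will show how well each is recovered. If you use T4, calibrate it by digital PCR or absorbance of clean DNA, since Qubit appears to under-read it, which would inflate your apparent recovery.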